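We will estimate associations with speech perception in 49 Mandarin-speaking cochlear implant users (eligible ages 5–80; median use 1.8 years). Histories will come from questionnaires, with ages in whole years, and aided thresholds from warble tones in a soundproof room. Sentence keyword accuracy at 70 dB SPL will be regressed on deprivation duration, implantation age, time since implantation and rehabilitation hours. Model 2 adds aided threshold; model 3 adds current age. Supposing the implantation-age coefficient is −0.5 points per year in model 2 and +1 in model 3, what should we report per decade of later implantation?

A regression coefficient compares people who differ in one predictor while matching on the others. In model 2, someone implanted ten years later, with the same time since implantation, is also ten years older at testing. Any effects of language development or cognitive ageing therefore accompany the comparison. Across eligible ages of 5–80, these could be as large as the whole association, and using the same sentences and presentation level does not cancel them.

Adding current age appears to remove that difference, but current age equals implantation age plus time since implantation. Model 3 thus asks about people implanted ten years apart who have had their implants equally long and are now the same age. No such people exist. With exact dates, the model would have no unique solution, and software would drop a term or flag the problem.

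Whole-year questionnaire answers can let it run, because rounding and recall leave discrepancies of roughly a year. Such errors matter little for implantation age in model 2, where it may span decades. In model 3 they do not harmlessly average out, since they are the only information separating the three time variables. The coefficient will probably have a very large standard error and can easily change sign. The move from −0.5 to +1 is therefore no evidence that age adjustment has uncovered a benefit of later implantation.

The figure to report is model 2's: keyword accuracy is about 5 percentage points lower per decade of later implantation, adjusted for deprivation duration, time since implantation, rehabilitation hours and aided threshold, with the yearly confidence limits multiplied by ten. The report should state that this association cannot be separated from being a decade older at testing. Model 3 should be dropped, and its +10 points per decade should not be interpreted.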